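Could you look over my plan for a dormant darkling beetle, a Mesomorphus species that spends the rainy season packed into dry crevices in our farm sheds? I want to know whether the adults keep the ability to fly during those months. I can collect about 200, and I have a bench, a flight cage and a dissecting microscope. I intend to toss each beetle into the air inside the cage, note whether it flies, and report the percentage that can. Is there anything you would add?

I would add a second way of inviting flight, because a failed toss cannot show that the ability is gone. Fully dormant adults of another darkling beetle, Luprops tristis, do not fly when tossed, yet they leave a wet tile on the wing en masse. Wetness probably gives them a motive, although a toss may simply be too brief for them to rouse. That result comes from one species at one site, so check it in yours as follows.

1. Assign dormant beetles at random to three groups of about 20, for tossing, a wet tile and a dry tile.
2. Set each of two earthen tiles in its own plastic tray, clear of the walls. Add water to one tray until its tile is half covered, leaving an exposed surface surrounded by water.
3. Give both tiles the same slippery barrier against walking off.
4. There is no established waiting period, so time takeoffs with spare beetles and fix a cutoff well beyond the slowest.
5. Toss the first group, and place the others on their tiles to stay or fly. Match handling, light, temperature and waiting time.
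6. Report how many fly and how many you test. Record the rest as showing no flight, since the tests may miss capable fliers.

If tossed beetles fly as readily as the others, keep tossing. If only the wet tile works, wetness matters and that is your test. If the two tiles work equally well, wetness is unnecessary and either will serve. To follow the whole season, repeat your chosen test monthly until after arousal.

Should nothing fly, check the setup with active beetles. Then dissect the dormant ones, and claim muscle degeneration only if you see it.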